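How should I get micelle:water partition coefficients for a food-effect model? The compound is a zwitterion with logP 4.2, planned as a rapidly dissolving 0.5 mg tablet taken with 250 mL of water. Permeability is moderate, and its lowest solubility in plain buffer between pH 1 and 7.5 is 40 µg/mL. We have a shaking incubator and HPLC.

Best answer: You will be taking constants from laboratory fluids and applying them to a richer natural one, so ask whether missing ingredients could change the prediction. Standard media contain no fatty acid, which can roughly halve a lipophilic zwitterion's fasted solubility. They can therefore make fasted exposure look too high and the food effect too small. For that to happen, though, solubility has to restrict absorption.

At 40 µg/mL, your entire dose dissolves in 12.5 mL of buffer. The glass of water supplies twenty times that volume, so the drug needs no help from micelles to dissolve.

Use ordinary FaSSIF at pH 6.5 and FeSSIF at pH 5. Equilibrate excess solid at 37 °C, separate it, assay the solution, and fit the neutral and ionized coefficients in the usual way.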